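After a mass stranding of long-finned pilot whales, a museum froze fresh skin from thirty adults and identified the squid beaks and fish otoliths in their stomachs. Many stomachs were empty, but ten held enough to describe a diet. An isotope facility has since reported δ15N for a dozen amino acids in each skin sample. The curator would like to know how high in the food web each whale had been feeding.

Begin with algae, where proline δ15N exceeds phenylalanine δ15N by about 3.1‰. A change in the nitrogen baseline moves both, so subtraction cancels it. Each feeding step widens the gap by about 4.5‰, and an animal at trophic position TP stands TP − 1 steps above algae. Hence Pro − Phe = 3.1 + 4.5(TP − 1), which rearranges to:

**TP = 1 + (Pro − Phe − 3.1)/4.5**

The same argument yields the familiar glutamic acid equation, with 7.6‰ per step. In whales that gap grows more slowly, partly because phenylalanine apparently becomes enriched too, so estimates fall short. Proline may respond less to diet quality.

The derivation assumes a constant step, which algebra cannot guarantee. The formula is plausible for Norwegian killer whale skin, but results elsewhere vary and species can come out in the wrong order. Test it on the ten whales with stomach contents, expecting one plus their diet-weighted mean prey TP, and abandon it if it misses badly. Even if it passes, compare only skin from this population. Seek subtler differences by clustering multi-amino-acid profiles, as threonine is an unreliable substitute.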